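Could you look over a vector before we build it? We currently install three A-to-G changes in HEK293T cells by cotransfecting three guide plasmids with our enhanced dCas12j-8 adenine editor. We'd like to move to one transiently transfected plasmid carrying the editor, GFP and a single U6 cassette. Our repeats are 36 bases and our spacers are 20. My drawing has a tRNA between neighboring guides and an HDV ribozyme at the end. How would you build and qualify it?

I would build a simpler cassette first: U6, repeat, spacer 1, repeat, spacer 2, repeat, spacer 3, terminator. Your drawing makes biochemical sense, because purified Cas12j cannot process an array without RuvC activity. Yet the dead, enhanced editor uses plain three-guide arrays in HEK293T cells roughly as well as individual guides, and the ribozyme appears dispensable. Nobody knows the mechanism.

1. Reuse your working repeat and spacers. The insert is 3 × 56 plus about seven start and stop bases, or 175 before cloning ends. Your tRNAs alone would add about 140.

2. Put each single guide into the same backbone. Support for bare arrays is limited, so your vector needs its own check.

3. Transfect the array, each single and a mixture of the singles in replicate, matching editor dose and total guide plasmid.

4. Divide array editing by mixture editing at each target base, and accept ratios within replicate variation of one.

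If array and mixture both fall below the singles, investigate guide dose or competition. If only the array does, try another spacer order, a terminal repeat or the ribozyme, then tRNAs. None is a proven remedy.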